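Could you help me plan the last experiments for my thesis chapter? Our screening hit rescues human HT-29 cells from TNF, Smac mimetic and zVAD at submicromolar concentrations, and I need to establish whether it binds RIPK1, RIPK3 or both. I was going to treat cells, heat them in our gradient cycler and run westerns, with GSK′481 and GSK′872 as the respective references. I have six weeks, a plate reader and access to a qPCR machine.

Buy recombinant human kinase domains now, and decide RIPK3 binding with purified protein. GSK′872 responds there, whereas in your cells you should expect its curve to coincide with vehicle even at 20 µM. Your westerns could thus make a dual inhibitor appear selective.

First, combine 6–12 µg protein with SYPRO Orange in 25 µl. Include vehicle, 30 µM GSK′872, and your hit in threefold steps down from 30 µM. Ramp the qPCR machine from 25 to 80 °C at 1 °C per minute and compare fitted melting temperatures.

Next, run four-hour ADP-detection reactions containing 10 µM ATP and either 10 nM RIPK3 or 200 nM RIPK1. Set full RIPK3 inhibition with 1 µM GSK′872. Two negatives with working controls mean your hit probably misses that kinase domain.

Finally, use your cellular experiment for RIPK1, with GSK′481 as the control. Treat at 20 µM for one hour and heat for three minutes across 44–52 °C. RIPK3 at 45–53 °C is optional. Human cell evidence is sparse, so follow up any repeatable shift, but conclude nothing from its absence.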